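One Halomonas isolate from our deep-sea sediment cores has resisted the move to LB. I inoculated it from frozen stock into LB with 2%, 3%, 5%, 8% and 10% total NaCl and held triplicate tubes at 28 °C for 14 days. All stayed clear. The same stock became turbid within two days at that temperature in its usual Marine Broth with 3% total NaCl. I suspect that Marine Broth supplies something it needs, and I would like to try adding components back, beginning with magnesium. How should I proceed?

Go ahead with the additions. Suspecting a missing component is premature when LB has been tried only at the marine recipe's NaCl level, because Halomonas often needs more salt in LB. Your tubes already covered the matched level, 2%, 8% and more, with enough time and a viable inoculum. Too little NaCl does not explain this failure, so minerals, pH and nutrients are the right things to examine.

1. Keep maintaining the isolate in its usual Marine Broth, and use a fresh culture as your inoculum.
2. Prepare a base of 10 g tryptone, 5 g yeast extract and 30 g total NaCl per litre. Hold it constant so that differences can be traced to the additions.
3. Add magnesium, calcium, potassium and iron salts individually from sterile stocks, at the concentrations in your Marine Broth recipe. Include one treatment with all of them and one with only the pH adjusted to match Marine Broth. Check the pH after each addition.
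4. Include plain LB as the negative control and Marine Broth as the positive control. Wash the inoculum in the LB base to limit mineral carryover.
5. Start replicates at OD600 0.05 and incubate at 28 °C. Give every formulation its own uninoculated blank, because mineral precipitates can resemble growth.
6. Read growing cultures until stationary phase, and keep clear ones for two weeks. Compare maximum OD600 and growth rate, calculated as the slope of ln(OD600) against time over at least two hours of exponential growth.
7. Subculture any positive into the same formulation and into LB without the addition. If only the mixture works, omit its components one at a time.

Claim a requirement only for a component that reproducibly restores growth, and record the base medium and NaCl concentration with it. If nothing works, leave the isolate in Marine Broth and describe the cause as unresolved.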